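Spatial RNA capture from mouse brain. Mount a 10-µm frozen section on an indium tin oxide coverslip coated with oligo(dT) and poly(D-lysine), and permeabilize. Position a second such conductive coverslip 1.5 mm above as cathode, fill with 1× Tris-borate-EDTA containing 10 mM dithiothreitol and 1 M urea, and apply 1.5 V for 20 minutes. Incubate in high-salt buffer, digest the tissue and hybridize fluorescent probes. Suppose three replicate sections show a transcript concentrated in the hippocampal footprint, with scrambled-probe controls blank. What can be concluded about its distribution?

If this map turned out to be wrong despite blank scrambled probes, I would look first at the transfer, because those controls say nothing about how RNA reached the surface. The polarity is right: negatively charged RNA moves towards the coated anode, polylysine holds it, and the high-salt step lets poly(A) tails pair with oligo(dT). The nominal field is 10 V/cm, although polarization at the electrodes will reduce it. Could RNA have drifted sideways? It has at most about 10 µm to travel to an adhesive surface, so I would expect blurring on roughly a cellular scale. Creating a false hippocampal pattern would take directed movement over hundreds of micrometres, repeated in three sections, which I find implausible.

Next I wonder about uneven capture through electrode damage or bubbles. At 1.5 V, electrolysis should be limited, the buffer restrains pH changes, and dithiothreitol offers something easier to oxidize than water. Any defects should also follow the coverslip or its contacts, with no reason to trace the same anatomy each time. Tissue differences could affect release, particularly in myelinated tracts, but I would not expect them to single out the hippocampus from neighbouring grey matter.

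That leaves the amount of RNA available. The pyramidal and granule layers are densely packed, so even a widely expressed transcript can look bright there. This is a real concentration of RNA, though, and would only mislead me if I claimed higher expression per cell. For that claim I would need cell counts or a broadly expressed reference transcript.

I would conclude that the transcript is enriched in the hippocampus at the sectioned level, and that the footprint reflects its regional distribution in the tissue. I would not infer a particular cell type, or complete absence elsewhere, but I see no reason to treat the pattern as a transfer artefact.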